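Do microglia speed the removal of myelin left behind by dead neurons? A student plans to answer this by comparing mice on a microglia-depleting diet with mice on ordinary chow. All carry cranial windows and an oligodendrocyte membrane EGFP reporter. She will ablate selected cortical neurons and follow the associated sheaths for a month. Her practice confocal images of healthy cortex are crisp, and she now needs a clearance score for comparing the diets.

A sheath that has lost its axon can survive for weeks as bright pieces linked by very faint membrane. Two-photon imaging can reveal these links where a confocal stack shows seemingly empty space. A clearance score built from confocal fragments therefore probably counts some surviving myelin as removed.

This matters especially when comparing treatments. If a diet changes how much membrane becomes thin, it could appear to change removal. Crisp images of healthy cortex offer no reassurance, since healthy sheaths have not dimmed.

The student should use two-photon excitation for both groups from baseline onward. Suitable settings are 920 nm, a 20× water objective of 1.0 NA, and planes 1.5 µm apart. Before starting, she should adjust power, averaging, and detection threshold on sheaths already without axons, until the faint links are distinct from background.

She then selects sheaths running roughly parallel to the pia, stores their initial outlines, and registers these to each later stack by local landmarks. Tracing is done on projections of about eight planes, with every suspected interruption reviewed plane by plane at increased contrast. Pieces with any detectable connection belong to one sheath, and the connection counts toward its length. Only retracted ends and signal-free stretches beyond a conventional cutoff of about 1.5 µm count as loss.

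Percent remaining is 100 × current length / baseline length, and clearance is 100 minus that value. The diets are compared at matched times after axon loss, with the mouse as the experimental unit.

Support for the imaging bias is only qualitative, its size is unmeasured, and two-photon imaging may itself overlook membrane. She can gauge it by recording affected and healthy sheaths in both modes at a single sitting, looking for shorter confocal lengths in affected sheaths alone.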